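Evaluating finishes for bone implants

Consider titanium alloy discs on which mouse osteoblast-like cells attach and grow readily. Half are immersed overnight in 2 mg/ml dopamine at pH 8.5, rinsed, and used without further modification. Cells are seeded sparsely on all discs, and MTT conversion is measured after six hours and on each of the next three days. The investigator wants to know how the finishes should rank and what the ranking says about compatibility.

The telling detail is that the bare alloy already supports these cells. Extra adhesion therefore offers only a brief advantage, while contact with a substantial, protein-free polydopamine film can slow division. Coated discs should read higher for roughly the first 12 hours and lower over 24–72 hours. On a material that cells barely attach to, the balance could instead favor the coating.

Ranking compatibility by absorbance alone would make the film look beneficial early and toxic later. Instead, subtract the reading from a matching cell-free disc, and plot coated divided by bare at every time point. Estimate cell number from DNA on parallel discs and calculate corrected signal per cell. The expected pattern is a population that still expands, with fewer cells of unchanged activity. Confirm slower cycling by EdU incorporation, and exclude dye interference with an ATP assay. Free polydopamine can be harmless while this surface effect persists.

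The detailed proliferation evidence comes from human marrow stem cells, and reports from different groups disagree. A pilot with the intended cells should establish whether the gap appears and how large it is.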